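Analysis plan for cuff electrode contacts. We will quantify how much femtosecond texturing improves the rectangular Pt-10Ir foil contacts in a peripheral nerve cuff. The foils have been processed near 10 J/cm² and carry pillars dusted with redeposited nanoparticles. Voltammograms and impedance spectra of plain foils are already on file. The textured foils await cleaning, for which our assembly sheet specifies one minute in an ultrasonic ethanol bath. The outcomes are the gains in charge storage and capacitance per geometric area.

Replace the bath with a CO₂-snow jet. One minute of sonication can remove pieces of texture as large as 5–10 µm, understating both gains while the foil still looks intact. Snow stabilizes the surface comparably and generally preserves more performance, although it also removes pieces up to 2–4 µm.

We will image identical sites before and after spraying, measure what disappears, and adopt the mildest setting that clears the nanoparticles. Because the evidence is limited, we will confirm stability by cycling at least three sprayed foils alongside three uncleaned ones and imaging them again before reporting gains.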